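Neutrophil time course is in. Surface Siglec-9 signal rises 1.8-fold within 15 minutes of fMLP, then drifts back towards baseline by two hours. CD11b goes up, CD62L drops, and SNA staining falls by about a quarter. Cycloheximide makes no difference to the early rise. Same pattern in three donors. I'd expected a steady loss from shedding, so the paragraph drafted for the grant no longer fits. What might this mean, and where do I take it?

My best bet is that fMLP mobilises a preformed pool of Siglec-9 from secretory vesicles or granules. The speed, cycloheximide resistance and CD11b rise all fit. Shedding or internalisation could then explain the decline, so your original idea may still describe the second phase.

The main alternative is unmasking. Activated neutrophils mobilise sialidase, and losing cis ligands could improve antibody access. Your SNA drop fits that, although shedding of sialoglycoproteins such as CD43 could also lower it.

The quickest test is to sialidase-treat resting and stimulated cells after fixation, then stain, ideally with two clones. If resting cells brighten and the gap closes, that favours unmasking, which you can follow up with the sialidase inhibitor DANA. If the gap persists, confirm delivery by surface biotinylation. Total staining in permeabilised cells should stay flat over those 15 minutes.

For the decline, add TAPI-1 or GM6001 at the peak and measure soluble Siglec-9 at two hours, using CD62L in a pretreated sample to confirm inhibition. If nothing changes, test internalisation.

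For the grant, you could write: "In three donors, fMLP transiently increased surface Siglec-9 staining, with an early rise independent of new protein synthesis. We will test whether this reflects mobilisation of stored receptor or altered cis masking, and whether it restrains neutrophil activation."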